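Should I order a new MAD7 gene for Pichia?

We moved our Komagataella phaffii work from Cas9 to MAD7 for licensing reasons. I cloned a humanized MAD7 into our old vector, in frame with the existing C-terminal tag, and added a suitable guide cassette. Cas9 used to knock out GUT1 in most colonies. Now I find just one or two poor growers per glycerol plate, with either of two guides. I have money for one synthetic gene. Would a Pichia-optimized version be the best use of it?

Best answer: Recoding for the host is what most people try, but with MAD7 it can leave you with sparse plates and no edits. Toxicity from excess nuclear enzyme is a possible, untested explanation.

Look at that tag instead. If it is the SV40 nuclear localization signal, use PCR to exchange it for a single copy of the signal from K. phaffii Set7, just before the stop codon. At GUT1, this can turn rare knockouts into something like half the colonies.

Then spend your money on a different human optimization, since synonymous versions can differ severalfold. Put each signal on each gene, making four plasmids, because the better signal can depend on the coding sequence. Transform equal amounts with the same guide, note how many colonies appear, and patch 40–70 from each onto glycerol without choosing by size.

Don't skip the SV40 pair, as Set7's advantage hasn't been established across guides or promoters. Also sequence edits at your real targets before celebrating. Even a good MAD7 construct misses many genes that Cas9 can edit.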